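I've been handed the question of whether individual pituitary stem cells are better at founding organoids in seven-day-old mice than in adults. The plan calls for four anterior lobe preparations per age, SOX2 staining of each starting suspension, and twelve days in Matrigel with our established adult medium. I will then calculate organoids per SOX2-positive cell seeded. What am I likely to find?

The staining corrects for how many stem cells go in, but both kinds must still perform under conditions worked out for only one. If their preferences differ, I'll be measuring fit to those conditions along with ability. Gene-finding software shows this pattern: training two programs with the same length of DNA around each gene can, for unknown reasons, hurt one and spare the other.

Here the inherited setting is the medium, and the neonatal cells bear the cost. I expect raw counts to differ only modestly. Since pups have three to four times the proportion of stem cells, dividing by that fraction could make theirs look ordinary or even inferior.

That would be misleading, because the heavily supplemented adult medium inhibits neonatal organoid formation. With fewer factors, neonatal yield climbs steeply while adult yield shows no detectable shift. The advantage per stem cell is then roughly tenfold, although the evidence for that figure is thin.

I'll give half of every preparation complete medium, and half the base plus only RSPO1, EGF, SB202190 and cholera toxin. After checking that adult counts haven't fallen, I'll report yield per cell and per stem cell in both media, with the reduced medium as my primary comparison.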